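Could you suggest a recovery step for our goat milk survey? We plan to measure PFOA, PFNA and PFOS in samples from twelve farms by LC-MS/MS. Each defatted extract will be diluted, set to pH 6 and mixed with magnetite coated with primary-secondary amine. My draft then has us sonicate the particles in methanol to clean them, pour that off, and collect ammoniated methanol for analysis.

Your cleaning step would pour PFAS away, because sonication in methanol or acetonitrile releases them from these particles. Instead, sonicate the loaded particles for 30 seconds in 2 mL of plain acetone, with no base, and analyse that liquid. Never discard an organic wash unchecked.

Complete release isn't established, and labelled standards added before extraction can hide losses. If you retain any extra steps, save every fraction until spiked milk and a blank, with labelled standards added only after collection, show where the PFAS go. Otherwise, drop both methanol steps and use acetone.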